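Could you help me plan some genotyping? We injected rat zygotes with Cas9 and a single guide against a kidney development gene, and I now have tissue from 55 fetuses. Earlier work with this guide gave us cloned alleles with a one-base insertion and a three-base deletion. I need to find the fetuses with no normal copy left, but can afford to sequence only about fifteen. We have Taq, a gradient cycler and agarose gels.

The usual shortcut is to put a wild-type primer over the cut and treat any band as an intact allele. However, in standard 1.5 mM MgCl₂, Taq can amplify indels like yours, so you could reject the very fetuses you want.

Start by amplifying 400–500 bp around the target. A missing product could mean failure or a large deletion, so leave it uncalled. For the nested reaction, use a 20-base protospacer primer ending immediately before the PAM or on its first base. The latter can better reject adjacent insertions. Its partner should have a similar Tm and lie 150–200 bp downstream.

Spend most of your effort testing both temperature and magnesium on wild type and your two cloned alleles. Run an annealing gradient in ordinary mix, including Tm +4 °C. Hotter annealing can be sufficient with 16–30 cycles, but laboratories get conflicting results, so let those controls decide.

Alongside it, prepare 25 µl reactions with magnesium-free buffer (10 mM Tris pH 8.3, 50 mM KCl), 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product. Add MgCl₂ to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM. Hold carryover and dNTPs steady, as dNTPs bind magnesium. After 1 minute at 95 °C, run 40–45 cycles of 15 seconds at 95 °C, 10 seconds near or above Tm and 40 seconds at 72 °C.

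Choose a concentration just above wild-type dropout, probably 0.8–1.0 mM, where wild type amplifies in triplicate and neither mutant does. Try a mismatch-discriminating Taq if that window proves too narrow. Next, dilute wild type into mutant DNA. Detection can reach about 1%, which matters for mosaics.

Finally, run every fetus under standard and selective conditions with wild-type controls. Sequence those with an outer product and no selective band, since in-frame alleles may still function. Edits missing the five bases before the PAM can pass as wild type.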